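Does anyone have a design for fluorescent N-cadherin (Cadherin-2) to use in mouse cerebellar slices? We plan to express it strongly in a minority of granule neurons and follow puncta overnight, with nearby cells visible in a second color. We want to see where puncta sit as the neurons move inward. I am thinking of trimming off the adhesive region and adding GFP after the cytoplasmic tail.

That is the dominant-negative design, and strong expression of it blocks chain migration in zebrafish granule cells. Instead, remove EC2–EC4 and let the fluorescent protein replace the tail. In fish, cells bright with this version migrate alongside their neighbors, and in cell extracts it still associates with tagged full-length cadherin. Make both changes, as neither is proven adequate alone.

You can't count on the same tolerance in mouse. Film bright and non-expressing neurons together, and analyze puncta only if both set off and follow the same route. Normal speed alone won't qualify them.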